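When does no response mean no ability? A modest pressure gradient slows contractions in short pieces of rat lymph vessel, but rarely in healthy long ones. Their greater resistance probably leaves too little flow along the wall to release the relaxing signal.

Likewise, Bacillus subtilis deprived of its usual route for assimilating ammonium can yield no bypass mutants on standard agar. They appear with extra ammonium, probably because the substitute route needs more. In both cases, conditions that suit an efficient system conceal a less efficient one.

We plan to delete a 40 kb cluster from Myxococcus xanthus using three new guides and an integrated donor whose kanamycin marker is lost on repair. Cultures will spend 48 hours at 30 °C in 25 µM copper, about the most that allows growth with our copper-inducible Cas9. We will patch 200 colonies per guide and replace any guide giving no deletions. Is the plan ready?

The plan lets a single mild input decide which candidates survive, and anything with a higher threshold will look dead. A weak guide resembles the long vessel or the substitute pathway, while Cas9 is probably the thing in short supply. We could therefore discard usable guides.

The match is imperfect, because extra ammonium can stay in the agar for days, whereas sustained Cas9 expression nearly stops growth at 35–45 µM copper. That figure is no ceiling for editing, however, since these cells can endure much more for one generation and then recover.

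Add a pulse before running the plan. Grow with selection and without inducer, wash, and give 200 µM copper for four hours in fresh medium lacking kanamycin. Plate in soft agar without inducer for five to seven days, patch about 300 colonies, and confirm sensitive ones by PCR and sequencing. Support for pulsing is limited to one locus, so rescue is uncertain, but replace a guide only after it has failed this test too.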